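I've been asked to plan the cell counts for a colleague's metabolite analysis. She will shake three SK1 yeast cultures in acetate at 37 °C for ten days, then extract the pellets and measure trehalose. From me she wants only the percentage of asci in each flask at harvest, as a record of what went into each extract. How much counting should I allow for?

This is a single culture method used near a thermal limit, where the outcome can say as much about the method as about the organism. SK1 sporulates poorly in liquid at 37 °C and very well on plates, so these flasks would badly understate what the strain can do in the heat.

But that misleads only someone who is asking what the strain can do. My number describes the contents of her pellets. If asci are scarce in them, a low percentage is the correct answer, and a count from a plate would describe cells she never extracted.

I'll sample each well-mixed flask at harvest, count at least 200 cells twice, and divide asci by asci plus unsporulated cells. That means allowing for at least 1,200 cells, all from her liquid cultures.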